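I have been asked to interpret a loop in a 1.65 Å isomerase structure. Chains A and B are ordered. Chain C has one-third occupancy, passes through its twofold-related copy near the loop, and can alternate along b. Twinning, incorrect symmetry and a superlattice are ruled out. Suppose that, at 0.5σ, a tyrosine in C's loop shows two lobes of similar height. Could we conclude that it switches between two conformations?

I would be attributing two features to one object, in a region to which two objects contribute. Wherever equally weighted alternatives are averaged together, a neighbour's feature can look just like a second state. Changing the display level cannot settle ownership.

The second lobe might thus belong to C's twofold copy. Similar heights are no help, since both molecules have the same occupancy. I would risk reporting mobility in a residue that has just one conformation, so the lobes alone establish nothing about switching.

To investigate, I'll rebuild in a cell three times as long in b, with one site for each orientation and one left empty. C appears once in the model, and A and B three times, all fully occupied. The data become (h, 3k, l). I'll carry over the free-R flags and extend them to every unmeasured reflection, so that REFMAC5 completes the map with calculated terms and the copies come apart. A and B get regenerated identically every round.

Those terms favour whatever I build, so a fading lobe won't prove much. I'll ask whether the mate's atoms explain it with sound geometry. Then I'll collapse to the real cell for deposition, reset C to 0.33 and refine against the original data, considering a second conformer only if difference density and contacts still support one.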